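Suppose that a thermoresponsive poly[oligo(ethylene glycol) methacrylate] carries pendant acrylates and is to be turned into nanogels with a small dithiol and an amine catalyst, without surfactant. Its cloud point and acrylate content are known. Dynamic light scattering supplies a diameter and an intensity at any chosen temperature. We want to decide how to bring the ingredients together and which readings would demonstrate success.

Strong scattering arises when chains gather into particles. Above the cloud point they gather with or without bonds, so hot size says nothing about crosslinking. Below it, loose chains disperse and scattering approaches background, whereas a network swells. Success therefore means surviving cooling and shrinking on reheating.

Survival requires bridges inside each particle, and bridges require dithiol and catalyst beside the acrylates. Chains collapsing from water plausibly leave those molecules outside, while precipitation from a shared solvent can trap them. It follows that all three components should enter hot water together from tetrahydrofuran.

Each bridge consumes two acrylates, so m grams of polymer with a moles of acrylate per gram need 0.5 × m × a moles of dithiol. Add this and catalytic triethylamine to polymer at 0.5 mg/mL in tetrahydrofuran. Drip promptly into three volumes of vigorously stirred, salt-free water at 70 °C, vented in a hood, and hold for two hours.

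The partitioning is unmeasured and experience covers one copolymer, so verify each product by cooling it.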